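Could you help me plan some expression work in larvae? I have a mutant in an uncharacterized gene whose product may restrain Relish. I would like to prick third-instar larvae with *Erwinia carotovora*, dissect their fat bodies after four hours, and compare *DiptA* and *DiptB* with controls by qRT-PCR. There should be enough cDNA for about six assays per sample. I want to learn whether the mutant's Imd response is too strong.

Spend one of those assays on *Attacin D* (*AttD*). In adult females six hours after heavy *Providencia rettgeri* or *Listeria* infection, it detects loss of Pirk or Pickle while both Diptericins fail to. Reports vary among labs, and the advantage is not established in larvae, so let your own controls choose the readout.

Because your stimulus is different, begin by challenging wild-type, *Relish* and *spätzle* larvae. Favor transcripts whose induction requires *Relish* but not *spätzle*. Toll input masks Pickle loss, even for *AttD* under some challenges, and could mask your gene if it works similarly.

Then collect pricked and untouched larvae of wild type, your mutant and a *pirk* mutant. Assay *AttD*, both Diptericins and a reference gene in each cDNA, and scale everything to infected wild type.

If *pirk* raises nothing, alter the sampling time, inoculum or transcript before believing a negative. Otherwise, judge your mutant on the transcripts that reveal *pirk*, giving priority to those independent of Toll, and verify any increase with a rescue construct.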